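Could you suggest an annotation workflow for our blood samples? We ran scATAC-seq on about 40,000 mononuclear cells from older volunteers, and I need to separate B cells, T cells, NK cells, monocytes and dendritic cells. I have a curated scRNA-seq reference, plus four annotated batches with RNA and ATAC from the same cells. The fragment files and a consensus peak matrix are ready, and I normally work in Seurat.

Use Seurat bridge integration, but give it gene activity scores as the ATAC input. Your peak matrix is tempting because the paired cells already connect the two assays. However, each cell registers only a small fraction of its open sites. Summing by gene can lower labelling error, probably because the noise it removes matters more than the enhancer detail it discards.

1. From your fragment files, total the counts across each gene body and 2 kb upstream. Apply one gene annotation and one normalization to the paired batches and the volunteers.
2. Keep the paired cells as the bridge, and compute their ATAC reduction from this new matrix.
3. Project the volunteers' cells into that reduction and transfer the reference labels.
4. Test the choice, since its support is narrow. Match the label categories, let each batch serve as bridge, and predict the other three from ATAC alone. Average the per-type misclassification rates for genes and for peaks, and adopt whichever scores lower.

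Save the peaks for later work on individual regulatory elements.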